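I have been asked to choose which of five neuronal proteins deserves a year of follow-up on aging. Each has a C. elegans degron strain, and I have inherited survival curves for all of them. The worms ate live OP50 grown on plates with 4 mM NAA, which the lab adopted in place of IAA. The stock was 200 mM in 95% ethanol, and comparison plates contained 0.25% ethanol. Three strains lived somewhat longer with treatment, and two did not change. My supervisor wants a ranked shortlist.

A quick ranking could promote a strain that merely responded to less food and discard a protein that matters. At 4 mM, ethanol-dissolved NAA, like IAA, can support a poorer lawn than the potassium salt, K-NAA, dissolved in water. Eating less can itself extend worm life, so the switch from IAA gives me no reassurance. Here is what I need before I rank anything.

1. I will correct the solvent control. Final ethanol equals stock ethanol percentage times final auxin concentration divided by stock concentration. Here that is 95 × 4 / 200 = 1.9%, nearly eight times what the controls received.

2. I will make 250 mM K-NAA in water, keep it at 4°C, and add it to agar at about 50°C. Each liter takes 4 mL for 1 mM or 16 mL for 4 mM.

3. I will seed plain, ethanol-only, NAA, IAA, K-NAA and K-NAA-plus-ethanol plates identically and inspect them before adding worms. The evidence on lawns is thin and leaves open whether acid or solvent is responsible, which these plates can help separate. If food differs, I will reduce the dose, use K-NAA or provide equal amounts of concentrated bacteria.

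4. Starting at 1 mM, I will image the relevant neurons at 0, 30, 60 and 120 minutes and divide background-subtracted signal by the untreated mean. Only inadequate depletion justifies more auxin. Untreated animals with and without TIR1 will show whether the receptor alone already removes protein.

5. I will pilot survival on both K-NAA and IAA, with matched solvent and untagged controls. These auxins can produce different phenotypes even when degradation looks similar, and neither reliably wins. The two negative strains therefore stay in.

The shortlist will favor effects that require the tag and persist with equal food. Until then, all five remain candidates.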